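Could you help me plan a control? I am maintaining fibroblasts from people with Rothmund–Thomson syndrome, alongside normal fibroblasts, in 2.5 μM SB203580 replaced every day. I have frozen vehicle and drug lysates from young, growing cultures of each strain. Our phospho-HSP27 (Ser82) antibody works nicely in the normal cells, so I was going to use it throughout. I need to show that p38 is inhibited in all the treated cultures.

Make total MK2, a direct p38 substrate, your deciding blot. Other kinases can phosphorylate HSP27 at Ser82, and in Rothmund–Thomson cells that signal can survive p38 blockade even while it drops in normal cells.

Run each strain's vehicle and drug samples together, resolving 45–50 kDa well. Vehicle should give a doublet, without which the test is inconclusive. Inhibition is confirmed when the upper, activated band disappears and the lower remains. Do not increase the dose to chase lingering phospho-HSP27. Few strains have been examined, so compare both readouts in yours if lysate permits.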